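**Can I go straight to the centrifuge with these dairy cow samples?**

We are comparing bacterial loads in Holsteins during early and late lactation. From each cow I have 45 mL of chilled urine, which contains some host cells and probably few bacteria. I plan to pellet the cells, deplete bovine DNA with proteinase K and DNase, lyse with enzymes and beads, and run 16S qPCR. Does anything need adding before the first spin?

**Top answer**

Casein is what makes raw milk form a clotted pellet when spun, and its residue probably interferes with proteinase K during host depletion. For that material, adding EDTA to 30 mM before centrifuging can give roughly three- to fourfold more 16S signal than briefly treating the pellet, although the evidence is limited.

Your samples are urine. They contain no casein micelles to disperse, so that reason for adding EDTA is absent. Go ahead and spin them as planned.

Remove the supernatant gently, since the pellet may be hard to see. Carry out the proteinase K treatment, give the DNase its magnesium-containing buffer, and inactivate it before opening the bacteria. Keep both the enzymes and the beads for lysis, as tough-walled cells are easily underrepresented.

Use the same starting volume and handling for both lactation groups, and take blanks through the whole procedure. Total DNA should drop when host DNA is removed, so judge the extracts by their 16S signal relative to those blanks. A template dilution will show whether anything is inhibiting the PCR.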